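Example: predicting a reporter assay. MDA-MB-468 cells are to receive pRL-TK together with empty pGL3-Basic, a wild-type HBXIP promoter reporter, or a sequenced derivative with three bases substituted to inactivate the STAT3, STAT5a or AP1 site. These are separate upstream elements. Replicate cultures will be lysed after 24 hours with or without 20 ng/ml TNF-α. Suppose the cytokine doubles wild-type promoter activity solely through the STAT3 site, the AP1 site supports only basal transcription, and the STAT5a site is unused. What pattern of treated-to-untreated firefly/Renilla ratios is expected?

Inside a transfected cell, each plasmid reaches the nucleus and begins supporting basal transcription. Once TNF-α arrives, signalling starts within minutes, although STAT3 activation may take hours if it relies on secreted intermediates. Any promoter with an intact STAT3 site then increases its output. Firefly luciferase turns over within hours, so a brief response could fade before lysis, but the stated doubling is taken to be the response present at 24 hours.

One concern is that any mutation might disable induction, making a lost response look specific to one site. Here, however, three-base substitutions preserve spacing, the elements are separate and upstream, and sequencing excludes unintended changes. A substitution would have to damage the STAT3 element at a distance or create a new regulatory site, and nothing suggests either. STAT3 therefore still finds its sequence in the AP1 and STAT5a mutants, and their retained induction would itself show that mutation alone does not abolish the response.

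The same cell also transcribes pRL-TK, which could respond to the cytokine. Renilla output would have to double to conceal the induction, and a smaller shift would scale every construct's ratio alike, preserving the pattern. There is no particular reason to expect a large shift, and raw Renilla readings and the empty vector would help reveal one.

The expected treated-to-untreated ratios are therefore about 2 for wild type, 1 for the STAT3 mutant, 2 for the STAT5a mutant and 2 for the AP1 mutant. The AP1 mutant should have lower normalised activity both with and without TNF-α, but retain its fold induction, assuming the site scales overall output and the signal stays above background. The STAT3 mutant should remain near its own untreated level, while the STAT5a mutant should resemble wild type throughout. Empty pGL3-Basic should give very little signal and a noisier ratio near 1.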